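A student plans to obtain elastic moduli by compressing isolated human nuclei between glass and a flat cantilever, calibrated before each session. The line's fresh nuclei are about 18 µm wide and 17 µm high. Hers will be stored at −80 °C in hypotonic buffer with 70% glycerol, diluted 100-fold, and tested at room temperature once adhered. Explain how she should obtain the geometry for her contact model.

Model answer: An uncertain spring constant is the familiar source of error, but calibration at each session addresses it.

The calculation depends on specimen dimensions, and those available describe a state before preservation. Reversing a treatment need not reverse its effects, so such values may describe an object that is no longer there. Fresh dimensions would here probably make the model's nucleus too large, so she would assign the wrong strain and contact area to each force.

Nuclei stored in this way can remain smaller by about a quarter in width and a third in height despite dilution. The effect is unexplained and the figures approximate, but hers could be nearer 13 by 11 µm. She should therefore measure every nucleus she compresses. Width is the mean of the long and short optical axes, and R is half of it. Height h is the difference between contact positions on the nucleus and the adjacent glass. The contact radius, √(R(2R − h)), then enters a two-plate model that includes adhesion. She should plot modulus against size, and compare absolute values only at matched storage history, indentation and frequency.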